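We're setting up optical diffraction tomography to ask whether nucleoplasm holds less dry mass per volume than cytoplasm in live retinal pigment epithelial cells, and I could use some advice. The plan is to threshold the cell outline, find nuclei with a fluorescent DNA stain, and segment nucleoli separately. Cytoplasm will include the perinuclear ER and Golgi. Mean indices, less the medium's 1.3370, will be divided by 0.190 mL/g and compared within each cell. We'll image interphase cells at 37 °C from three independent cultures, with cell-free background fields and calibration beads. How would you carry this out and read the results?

A lower index in nucleoplasm means less dry mass per volume, with each 0.0019 representing 10 mg/mL. Check beads, subtract background, exclude nucleoli and blurred boundary voxels, then summarise paired differences by culture.

Could lipid-rich ER and Golgi undermine the shared conversion factor? Lipids have a lower increment, roughly 0.14–0.16 mL/g, but are a minority of cytoplasmic dry mass, so you would underestimate cytoplasmic density by only a few percent. Correcting that would widen a gap in cytoplasm's favour, and could only overturn a near tie.

Your plan holds. If nucleoplasm reads consistently lower across all three cultures, conclude that it is the less dense compartment.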